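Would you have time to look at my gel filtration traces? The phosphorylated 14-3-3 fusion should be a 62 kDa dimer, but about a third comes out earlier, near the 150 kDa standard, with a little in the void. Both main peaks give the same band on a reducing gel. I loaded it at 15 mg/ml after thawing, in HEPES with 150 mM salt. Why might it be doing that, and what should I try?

From your description, my best bet is that the phosphorylated tails are binding grooves on neighbouring dimers. A 124 kDa tetramer could elute near 150 kDa, and high concentration favours it. The void material is probably freeze-thaw aggregate.

Rerun both peaks at about 1 mg/ml after a few hours' dilution. Redistribution indicates reversible association, though swapped tails can exchange slowly. Collapse to dimer with excess competing phosphopeptide or phosphatase treatment would implicate the tails. Also run a non-reducing gel, since your reducing one would hide disulfides, and add 1 mM TCEP if you see them.

For now, pool the dimer, keep it at 2 to 5 mg/ml, flash-freeze with 10% glycerol and spin after thawing. If the larger species keeps returning, confirm its mass by SEC-MALS and try a different linker length.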